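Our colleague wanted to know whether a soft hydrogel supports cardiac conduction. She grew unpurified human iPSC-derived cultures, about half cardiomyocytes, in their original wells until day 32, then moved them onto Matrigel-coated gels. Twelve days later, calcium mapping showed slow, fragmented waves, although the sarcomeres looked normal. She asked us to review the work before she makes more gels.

Most people would adjust the gel first, but her schedule could explain the result. After roughly day 20, dissociated cells from unpurified cultures tend to rebuild poorly connected clusters, even with recovery time. She should seed the gels on days 12-18 and let the cells age there, waiting at least 10 days before mapping. Seeding on day 15 still allows her day 44 recording. The age boundary rests on limited evidence, so she should include undissociated wells and cells replated onto plastic that same day, mapping everything together before judging the material.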